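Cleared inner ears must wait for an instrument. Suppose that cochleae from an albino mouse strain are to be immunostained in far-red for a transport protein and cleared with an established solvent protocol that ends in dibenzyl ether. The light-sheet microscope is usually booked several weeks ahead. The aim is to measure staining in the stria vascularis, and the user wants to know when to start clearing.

Start so that imaging falls within a week of clearing. In pigmented mice, stained DISCO-cleared cochleae left in dibenzyl ether beyond one to two weeks nearly always acquire nonspecific far-red and near-infrared strial fluorescence that can exceed the label. Albino tissue might be spared, so the limit here is precautionary. Image controls lacking primary antibody on day one and after the full wait, at fixed settings. Consistently flat strial background would justify relaxing the limit, whereas a rise would favour testing ethyl cinnamate clearing. Until you have that result, keep to one week.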